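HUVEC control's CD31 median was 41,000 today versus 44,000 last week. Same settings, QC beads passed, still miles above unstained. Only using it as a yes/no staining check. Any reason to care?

No. A 7% shift is ordinary variation in staining and cells from week to week. With the beads passing and the HUVECs far above unstained, your yes/no control has done its job, so carry on.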